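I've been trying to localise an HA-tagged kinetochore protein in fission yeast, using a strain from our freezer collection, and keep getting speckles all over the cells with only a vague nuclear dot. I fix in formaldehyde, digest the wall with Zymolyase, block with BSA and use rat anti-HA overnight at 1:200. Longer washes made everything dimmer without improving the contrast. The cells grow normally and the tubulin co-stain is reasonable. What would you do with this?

I'd suspect nonspecific antibody binding swamping a scarce protein, since longer washes dimmed everything equally.

1. Stain an untagged strain and a no-primary control alongside. Speckles without primary implicate the secondary, so use one cross-adsorbed against your tubulin antibody's host. Speckles only with primary in untagged cells implicate the anti-HA.
2. Titrate the anti-HA at 1:500, 1:1,000 and 1:2,000, spinning both antibodies for ten minutes first. If speckles persist, preabsorb against fixed, digested untagged cells.
3. Confirm the freezer strain by PCR and an anti-HA western.
4. If the dot stays weak, shorten fixation to 10 to 15 minutes, since crosslinking can mask kinetochore epitopes.

Expect one small dot at the nuclear edge in interphase, where the centromeres cluster. If staining stays marginal, tag the protein with mNeonGreen and image live.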